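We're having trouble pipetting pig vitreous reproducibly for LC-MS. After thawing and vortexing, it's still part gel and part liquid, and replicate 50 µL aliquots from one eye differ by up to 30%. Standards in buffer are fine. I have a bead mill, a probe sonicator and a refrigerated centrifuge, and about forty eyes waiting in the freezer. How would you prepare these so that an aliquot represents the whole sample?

I'd bead mill each entire vitreous before aliquoting, because vortexing won't break the collagen and hyaluronan network. Thaw on ice, weigh into a 7 mL tube with 2.8 mm ceramic beads, and start with three 30-second cycles at about 5 m/s, cooling between them. Spin at 10,000 g for 10 minutes at 4 °C, then reverse pipette the supernatant with wide-bore tips.

If it stays stringy, add hyaluronidase at roughly 100 U/mL for 30 minutes at 37 °C, analyte stability permitting. Pulsed sonication on ice also works, but is slower and risks carryover.

Before committing all forty, spike spare vitreous before milling to check recovery, and assay five weighed aliquots, aiming for a CV below 10%. If analyte is lost to the pellet, extract unspun homogenate instead.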